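Crystal violet staining is meant to measure how much biofilm clings to a vessel. The dye is extracted in ethanol and its colour read. I learn that treated films can hold back more dye than controls, hiding a real increase until a second extraction with acetic acid. Tight replicates give no warning, since every one omits the same fraction.

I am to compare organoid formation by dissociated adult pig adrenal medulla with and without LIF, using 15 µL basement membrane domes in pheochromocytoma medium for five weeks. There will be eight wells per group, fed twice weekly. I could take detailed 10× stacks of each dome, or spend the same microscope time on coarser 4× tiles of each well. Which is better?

The first option measures one compartment precisely and assumes that it holds the same share in both groups. When a treatment changes that share, differences in amount get confused with differences in recovery. The dome would be my ethanol extract, and the surrounding floor my still-purple vessel. If LIF encouraged cells to leave, it could look useless or harmful while increasing the yield.

I don't know that pig cells migrate. However, adult pheochromocytoma, a tumour of this tissue, can form organoids outside the dome from about day 14, leaving cells inside to contract into a misleading dense cluster. I will take the 4× tiles, covering floor and dome depth at plating and weekly. Unlike bound dye, loose organoids will not wait for a second attempt, so I must also inspect the medium at every feed. I will count organoids by location, exclude dense clusters, and narrow the imaging only if both groups' scans justify it.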